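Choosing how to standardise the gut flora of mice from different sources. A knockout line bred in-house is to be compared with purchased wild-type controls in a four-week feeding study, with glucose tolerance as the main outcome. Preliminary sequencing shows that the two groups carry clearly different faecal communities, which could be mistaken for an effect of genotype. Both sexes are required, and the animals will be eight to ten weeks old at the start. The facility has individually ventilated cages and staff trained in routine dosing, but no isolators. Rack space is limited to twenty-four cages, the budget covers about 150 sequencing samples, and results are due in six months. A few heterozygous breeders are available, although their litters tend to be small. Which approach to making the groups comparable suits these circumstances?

I would deplete both groups and recolonise them from one donor pool, since your breeders are unlikely to supply enough littermates in time.

- Pilot the pool in both groups for four weeks, tracking donor and native variants. Transfer between colonies can work in only one direction, so switch donors if native flora rebounds.
- Give ampicillin and neomycin (1 g/l each) with vancomycin (0.5 g/l) in water for seven days, monitoring weight.
- After two or three days of washout, gavage 200 µl of pooled slurry three times on alternate days. Allow three to four weeks before feeding starts, because depletion itself alters glucose tolerance.
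- House twelve mice per sex and genotype in pairs, filling 24 cages, and include cage in the analysis.
- Sequence each cage before antibiotics and each mouse at diet start and end, leaving 30 samples for the pilot, inoculum and blanks.

Twice-weekly bedding exchange is gentler but less complete. Co-housing suits only females or weanlings and may not rescue a failed transfer. Pair your heterozygotes now for a small confirmatory littermate cohort.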